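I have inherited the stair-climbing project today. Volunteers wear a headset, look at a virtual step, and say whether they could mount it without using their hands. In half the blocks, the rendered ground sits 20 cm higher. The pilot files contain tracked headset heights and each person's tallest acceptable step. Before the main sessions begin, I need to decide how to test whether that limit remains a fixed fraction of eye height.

I could subtract 20 cm from headset height, but perceived eye level may sit well off the rendered horizon and climb with the ground. That could make intact scaling look broken. I'll have each volunteer place a line at apparent eye level, at the step's distance, eight times per scene, alternating high and low starts. Its mean height above that scene's ground becomes my denominator. Since subjective scaling is still a hypothesis, I'll report this ratio beside the geometric one and check each for within-person change, with confidence intervals.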